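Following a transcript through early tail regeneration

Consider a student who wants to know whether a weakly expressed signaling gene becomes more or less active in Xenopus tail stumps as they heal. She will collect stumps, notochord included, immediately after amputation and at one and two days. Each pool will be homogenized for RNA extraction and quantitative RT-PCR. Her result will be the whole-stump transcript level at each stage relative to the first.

Healing complicates such a time course when it is read by whole-mount in situ hybridization, because conditions that stain a newly cut notochord can miss scarce transcripts there a day later. This student, however, measures RNA extracted from homogenized tissue. No probe has to enter an intact notochord, so recutting the stumps or extending a permeabilization step would add nothing. She should run her usual assay, normalize to stable reference genes, and report any rise or fall as a change in transcript level in the stump as a whole.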